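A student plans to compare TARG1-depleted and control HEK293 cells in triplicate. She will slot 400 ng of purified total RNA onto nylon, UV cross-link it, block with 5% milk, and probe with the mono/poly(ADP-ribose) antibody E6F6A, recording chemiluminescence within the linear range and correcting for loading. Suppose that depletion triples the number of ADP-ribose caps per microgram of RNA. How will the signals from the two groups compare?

E6F6A recognises ADP-ribose on various carriers, so a slot blot adds together the signal from RNA caps, any co-purified ADP-ribosylated material and any nonspecific binding. To hide a tripling, these other sources would have to supply nearly all of the control signal, or fall sharply on depletion.

Neither is likely. RNA purification removes almost all protein, milk blocking limits nonspecific binding, and losing a hydrolase gives no reason to expect less ADP-ribosylated material. Both groups also contribute the same mass of identically prepared RNA, so the remaining background should be similar. A shared background reduces the ratio without reversing it. For illustration, if it made up a fifth of the control signal, the ratio would be (3 × 0.8) + 0.2, or 2.6.

Each slot from depleted cells carries three times as many caps, and detection is within the linear range. The TARG1-depleted samples should therefore give clearly stronger loading-corrected signals, approaching three times those of the controls and falling short to the extent that background contributes.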